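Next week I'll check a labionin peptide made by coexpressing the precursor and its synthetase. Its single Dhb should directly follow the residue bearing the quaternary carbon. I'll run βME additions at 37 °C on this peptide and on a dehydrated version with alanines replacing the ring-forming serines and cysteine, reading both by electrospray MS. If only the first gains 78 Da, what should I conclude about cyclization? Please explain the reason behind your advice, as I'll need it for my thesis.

That pattern would leave cyclization undecided. In at least one scaffold, dehydrobutyrine (Dhb) in exactly that position adds βME, roughly a third in an hour and most in five, while the linear version stays unreacted. Your alanine version also lacks dehydroalanine (Dha), so its silence fits either reactive Dhb or leftover Dha in the real product.

The difference in reactivity is established for that scaffold, but its cause is not. The ring may distort Dhb into a better Michael acceptor. Alternatively, the linear peptide may hide its Dhb by folding or aggregating. Present both as possibilities in your thesis.

Checking your own peptide depends on neither explanation. Add iodoacetamide to an aliquot that has not seen βME, and read a 57.02 Da gain as free cysteine. Look for suppressed fragmentation within the rings by MS/MS. Finally, analyze a derivatized hydrolysate by LC-MS, because labionin and lanthionine plus Dha have identical intact masses.

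If you find labionin without lanthionine or free cysteine, report successful cyclization and attribute the adduct to Dhb.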